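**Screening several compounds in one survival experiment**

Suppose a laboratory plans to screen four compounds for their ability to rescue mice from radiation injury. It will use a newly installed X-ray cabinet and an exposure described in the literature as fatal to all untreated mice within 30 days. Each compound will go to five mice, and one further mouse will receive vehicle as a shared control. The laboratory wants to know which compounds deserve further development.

All four comparisons depend on a baseline that one mouse cannot measure. If untreated survival were 50%, that mouse would die half the time, while each useless compound would appear to rescue two or three animals.

Published lethality does fail in African green monkeys given the Malaysia strain of Nipah virus, where some untreated animals survive a challenge reported to kill them all. Why do they survive? Sparse testing is one possibility, since such a report can rest on one comparable animal. Setups may also really differ, for instance in animal source or euthanasia criteria. The explanation is unsettled, but the design does not depend on it, because concurrent controls measure the relevant baseline either way.

The monkey finding does not tell us how these mice will fare, but the arithmetic carries over, and a new cabinet has no long record of untreated deaths. Calculate power across plausible vehicle survival rates, including one half, and enlarge the groups accordingly. Irradiate and follow all groups together, and advance compounds according to their margin over the vehicle group.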